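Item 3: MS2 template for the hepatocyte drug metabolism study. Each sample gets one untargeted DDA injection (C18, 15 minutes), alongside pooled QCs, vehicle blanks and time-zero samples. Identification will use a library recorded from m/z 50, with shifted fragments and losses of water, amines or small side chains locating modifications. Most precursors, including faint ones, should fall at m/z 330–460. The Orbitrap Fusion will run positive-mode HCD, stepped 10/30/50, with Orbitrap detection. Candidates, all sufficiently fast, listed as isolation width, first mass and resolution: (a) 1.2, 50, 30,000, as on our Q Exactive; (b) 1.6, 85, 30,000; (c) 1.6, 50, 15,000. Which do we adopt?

Losses of water, amines and small side chains from precursors at m/z 330–460 put much of the decisive evidence at roughly m/z 250–440. The template must preserve those heavy fragments, even for faint metabolites, with only one injection available. Since every candidate is fast enough, dropping to 15,000 resolution gives up separation of near-isobaric fragments for no useful gain. Widening isolation from 1.2 to 1.6 admits somewhat more background, but it tends to improve transmission and still largely excludes the neighboring isotope. Chromatography limits that interference, and the blanks help identify it.

A first mass of 50 looks harmless because it matches the library. However, that setting does more than crop the spectrum. It also influences the RF amplitudes used to trap and transfer ions, and keeping very light ions stable weakens confinement of heavy ones. These precursors lie about seven to nine times above 50, compared with four to five and a half times above 85. Starting at 50 therefore risks weakening the surviving precursor and the large fragments needed to locate modifications, although findings on this effect are mixed across laboratories. The size of the loss depends on the instrument, and good Q Exactive spectra do not settle it, because the Fusion routes ions differently. Stepped collision energies can generate large fragments but cannot ensure their transmission. Both (a) and (c) carry this risk.

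Starting at 85 has a definite cost, since small amine ions such as m/z 58 and 72 disappear. Those can be diagnostic, but they are shared by many compounds, and the complementary neutral losses often report on the same part of the molecule. A library recorded from 50 still contains all its higher fragments, so it remains usable. For the stated identification strategy, giving up the lowest ions is the smaller sacrifice.

Adopt (b), with 1.6 isolation, first mass 85 and 30,000 resolution. Restrict library scoring to m/z 85 and above so that peaks you never acquired do not count against a match.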